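An immunologist would naturally assume that dendritic cells given no protein display none of it to T cells. Yet with a self protein, unfed cells can already provoke a strong response, probably by displaying their own copy. Feeding adds little, and a real responder gets discarded. Any control that makes the test substance can mislead this way.

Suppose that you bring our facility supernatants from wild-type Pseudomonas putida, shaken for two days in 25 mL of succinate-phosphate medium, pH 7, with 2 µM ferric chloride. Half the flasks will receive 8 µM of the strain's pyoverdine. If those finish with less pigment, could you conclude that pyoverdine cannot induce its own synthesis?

Your controls can also manufacture the treatment, concealing its effect. With this salt they are iron-limited and make abundant pyoverdine. Added pyoverdine delivers iron too, so the comparison can go beyond flattening and actually reverse, making an inducer look inhibitory.

We would ask for a repeat with fresh ferrous sulfate, which at 2 µM can hold synthesis off for two aerated days without a chelator. Add pyoverdine first, then 50 µL of freshly filtered 1 mM stock per flask. The evidence comes from one strain, so confirm that undosed cultures grow with almost no pigment, and subtract the dose before comparing.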